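The most concentrated component of a buffer can shape your result, because even weak effects add up when it vastly outnumbers the sample. If it is never varied, something else gets the blame.

Microbiologists face this when growing Bacillus for its detergent-like lipopeptides. Concentrated MES buffer can reduce output, possibly itself or through a contaminant. Since MES is chosen for acidic cultures, the loss gets attributed to pH.

Mass spectrometrists face it with disordered proteins whose positive and negative stretches cling together. Dissolved ions, even those of the routine volatile buffer, weaken that attraction. The chain spreads out, and a shape imposed by the solution can look intrinsic.

Consider a request to our TIRF facility.

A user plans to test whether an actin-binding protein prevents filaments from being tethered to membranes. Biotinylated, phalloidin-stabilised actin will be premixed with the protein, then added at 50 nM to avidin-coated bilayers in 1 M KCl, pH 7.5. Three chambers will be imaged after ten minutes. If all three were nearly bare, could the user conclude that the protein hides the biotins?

The unvaried bulk component here is KCl. As with the culture's pH, the factor under study would be blamed for the medium's effect. The disordered protein suggests how: actin and avidin carry opposite charges, and screening probably keeps filaments from being drawn to the binding pockets. Even plain actin scarcely attaches to avidin at 1 M, so bare surfaces would say nothing about hidden biotins.

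Please don't assume that high salt removes only nonspecific binding. With avidin, load at 50 mM KCl, where plain filaments form dense layers within minutes. If you need high salt, use neutravidin, or native streptavidin at 0.5–1 M. Compare filaments with and without your protein, rinse with five to ten chamber volumes at the loading salt, and include biotin-blocked linker. Interpret a loss of tethering only when plain actin covers the unblocked surface and largely washes off the blocked one.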